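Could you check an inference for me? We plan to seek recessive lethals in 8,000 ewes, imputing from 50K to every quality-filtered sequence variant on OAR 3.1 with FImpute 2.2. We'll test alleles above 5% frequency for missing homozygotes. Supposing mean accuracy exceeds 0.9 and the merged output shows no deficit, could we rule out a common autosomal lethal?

Your claim covers every location, but your evidence of quality is an average. Reconstruction breaks down locally wherever much variation hangs on few observations, and small patches barely move a mean.

Here those patches have dense sequence variants and sparse array markers, probably reflecting duplications, assembly errors or extreme polymorphism. Wrongly imputed homozygotes could conceal a lethal there. One patch can also make FImpute abort its entire chromosome, which would then contribute no hits at all.

So conclude nothing about regions you haven't verified. Beforehand, compare variant and marker counts per megabase with chromosome medians. Delete chromosome 10's known blocker, 70–74 Mb, from both genotype files and the map, and renumber. Exclude other flagged blocks only if they stop a run. Cross-validate by window, distrust negatives where correlation falls below about 0.7, and call deleted intervals untested.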